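Reconstituted mismatch repair is meant to show which purified yeast proteins can correct a DNA error. I read that the polymerase alone makes some background product, yet adding the mismatch sensor nearly erases it. Both bind the same sliding clamp, so the sensor possibly takes it away. What I want to remember is that an addition can subtract, if it uses something already spoken for.

Now to my own job.

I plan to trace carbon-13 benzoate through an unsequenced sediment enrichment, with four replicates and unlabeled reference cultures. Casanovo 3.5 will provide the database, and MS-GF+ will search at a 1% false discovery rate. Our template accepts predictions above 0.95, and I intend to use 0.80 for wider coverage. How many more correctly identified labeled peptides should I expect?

I'd be adding contenders without adding anything for them to win, and that can lower the yield of those already present. A spectrum's top match is my clamp, the true peptide my polymerase, and a wrong variant of equal mass my sensor. Such variants were fitted to these very spectra, so they can outscore the truth and still pass decoy control. I may well get fewer correct peptides, with benzoate carbon attributed to strangers.

The biochemist can at least try adding more clamp, but I can't give a spectrum a second winner, and deleting the false winner doesn't reinstate the true one. I have to exclude rivals beforehand. I'll start above 0.99, which can beat even 0.95 by roughly a tenth, though the evidence for that size is thin. Then I'll search afresh at each cutoff and keep the one with the most replicated, plausibly assigned labeled peptides.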